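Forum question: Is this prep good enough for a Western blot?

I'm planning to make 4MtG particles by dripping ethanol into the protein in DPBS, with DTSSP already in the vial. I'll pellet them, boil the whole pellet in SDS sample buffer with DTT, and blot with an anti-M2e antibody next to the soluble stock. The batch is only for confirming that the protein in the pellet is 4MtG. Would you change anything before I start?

Best answer: Your plan is fine as written.

The timing of DTSSP matters when someone needs small 4MtG particles. The more of it there is during ethanol desolvation, the larger the particles come out. Someone with a small target diameter should therefore desolvate without it, and can then pellet the particles, redisperse them in buffer and crosslink them there.

Your whole pellet, however, is going into reducing sample buffer. DTSSP has a disulfide bond in its spacer, which DTT cleaves, and heating in SDS disperses and unfolds the released protein. You will be detecting protein chains on a membrane, and the diameter of the particles they came from has no bearing on their identity. Moving the crosslinking to a later step would add handling without helping you answer your question.

Keep the DTSSP in the vial, add the ethanol and collect the pellet. Boil it with fresh DTT, run it beside the soluble stock treated the same way, and identify the protein from the antibody signal and band position as you normally would.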